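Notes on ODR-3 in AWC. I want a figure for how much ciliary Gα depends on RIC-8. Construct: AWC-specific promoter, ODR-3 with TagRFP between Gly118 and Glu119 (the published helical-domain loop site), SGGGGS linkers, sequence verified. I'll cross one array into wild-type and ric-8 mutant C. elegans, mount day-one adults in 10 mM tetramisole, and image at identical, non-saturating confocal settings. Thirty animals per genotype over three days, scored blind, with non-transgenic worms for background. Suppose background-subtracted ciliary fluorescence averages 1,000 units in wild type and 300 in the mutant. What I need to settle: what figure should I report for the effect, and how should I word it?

Let's put the arithmetic up first. Background is already subtracted, so 300 over 1,000 leaves 30% of the wild-type signal, a 70% reduction. Using one array and identical, non-saturating settings makes that a fair comparison.

We should ask whether the tag creates the dependence, since RIC-8 helps Gα fold and an insertion could make folding harder. To mislead us badly, the fusion would have to need RIC-8 much more than native ODR-3 does. We are using an established helical-domain site with flexible linkers, which preserves the lipidated N terminus and the C terminus involved in receptor and RIC-8 binding. We have no particular reason to expect a large artefact, although our number still describes an array-expressed fusion.

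Next we consider cilium size, because losing RIC-8 or ODR-3 can shrink the AWC fans. If our units are integrated intensity, a smaller cilium contributes to the loss of total protein. If they are mean intensity, they are closer to a density. For size alone to explain an integrated result, the cilia would have to fall to about 30% of normal area. We can check that in the same images, and it would affect the explanation while leaving the measured reduction intact.

So we report a 70% reduction, worded as: "Ciliary ODR-3::TagRFP fluorescence in AWC was reduced by 70% in ric-8 mutants relative to wild type (mean background-subtracted intensity, 300 versus 1,000 arbitrary units; 30 animals per genotype)." We add the confidence interval, the allele, the tag position and whether intensity was integrated or averaged per pixel. We can then say that RIC-8 is needed for normal ciliary ODR-3 levels. The measurement doesn't distinguish stability from trafficking, and the remaining 30% need not be RIC-8-independent if the allele retains some function.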